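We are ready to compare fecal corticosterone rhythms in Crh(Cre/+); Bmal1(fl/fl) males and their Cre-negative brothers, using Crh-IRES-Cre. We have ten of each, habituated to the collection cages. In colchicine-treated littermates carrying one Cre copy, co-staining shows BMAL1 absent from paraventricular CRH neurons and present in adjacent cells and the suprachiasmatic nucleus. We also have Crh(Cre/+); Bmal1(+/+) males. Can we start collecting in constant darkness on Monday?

Yes, go ahead with these mice. A single copy of this driver can leave BMAL1 in paraventricular CRH neurons, making a normal rhythm misleading. That situation calls for homozygous Cre and homozygous Cre-only controls. Labs get mixed results, though, so each colony needs checking by staining, and yours shows that one copy removes the protein. Another generation of breeding is unnecessary. After a day of darkness, collect in four-hour bins for three days, and compare your heterozygous knockouts with both control groups. Confirm the staining in the sampled animals afterward.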